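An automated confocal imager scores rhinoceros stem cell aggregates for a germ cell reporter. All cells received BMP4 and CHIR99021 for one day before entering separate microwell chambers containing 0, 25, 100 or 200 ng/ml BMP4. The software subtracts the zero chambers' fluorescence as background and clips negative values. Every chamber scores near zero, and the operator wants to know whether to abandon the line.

1. What would a quick verdict of failure get wrong?

The subtraction may have erased the best induction. After BMP4 plus a WNT agonist, additional BMP4 suppresses germ cell formation in some lines.

2. How should the images be rescored?

Take background from undifferentiated and reporter-free cells. Compare positive fractions and counts per aggregate, treating zero as a possible production condition.

3. If zero wins, is BMP unnecessary?

No, every cell received it earlier. Evidence for this response is sparse, so repeat the dose series and confirm germ cell markers.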